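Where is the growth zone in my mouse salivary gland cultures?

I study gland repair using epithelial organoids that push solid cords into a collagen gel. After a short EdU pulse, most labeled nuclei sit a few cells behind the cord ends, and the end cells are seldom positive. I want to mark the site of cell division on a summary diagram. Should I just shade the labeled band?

Label that band "DNA synthesis" for now. In invading tumor strands, cells can complete S phase toward the back and then slip past their neighbors during G2, making the poorly labeled tip the most frequent site of division. Findings are inconsistent even in tumors, so test whether your cords do this.

The most useful number is the G2 count divided by the EdU count at each rank from the end. Identify G2 as cytoplasmic cyclin B1 in cells lacking phospho-histone H3, since two-color FUCCI gives S and G2 the same color. Also divide phospho-histone H3 counts by Ki-67 counts. With fixed positions and equal phase timing along the cord, neither ratio should change. An increase toward the end points to forward movement.

To follow that up, harvest directly after EdU exposures ranging from 15 to 120 minutes. If cells advance, newly arrived G2 cells, which carry label, will sit near your band, with unlabeled ones beyond it.

Shade your diagram using the raw mitotic fraction, once time-lapse counts of divisions per cell-hour agree with it.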